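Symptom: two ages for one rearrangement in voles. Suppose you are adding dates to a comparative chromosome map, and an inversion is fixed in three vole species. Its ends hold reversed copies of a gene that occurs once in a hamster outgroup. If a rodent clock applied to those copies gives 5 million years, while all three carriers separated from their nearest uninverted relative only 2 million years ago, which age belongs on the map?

Explanation: Copy divergence can overstate an inversion's age when the inversion splits an existing pair, and a single-copy outgroup cannot exclude this. That age gap is known in Drosophila, on the strength of one gene pair's synonymous divergence. For voles, keep both earlier and simultaneous duplication open.

Action: Use the species dates, which serve whether prior duplication or a faulty clock explains the conflict. Place the inversion between the three carriers' common ancestor and the split 2 million years ago, and enter 5 million years separately as the duplication estimate.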